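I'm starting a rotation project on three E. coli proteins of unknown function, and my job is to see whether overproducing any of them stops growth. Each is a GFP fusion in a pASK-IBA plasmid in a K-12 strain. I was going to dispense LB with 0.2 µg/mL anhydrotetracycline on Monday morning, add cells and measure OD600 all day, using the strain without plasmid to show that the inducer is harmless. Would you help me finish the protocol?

Make two changes: hold back the inducer until OD600 0.5, and add the matching empty vector. Anhydrotetracycline can be harmless to the plain strain yet slow vector-carrying cells when supplied from the outset. Your design could therefore make all three proteins look inhibitory. The empty vector reveals this, but the timing matters most, because real arrest is hard to distinguish from a control that is also growing badly.

1. On Sunday, inoculate at least three separate colonies for each fusion and for the empty vector. Keep your plasmid-free control, with no antibiotic.
2. On Monday, adjust everything to OD600 0.05 in fresh LB lacking inducer.
3. Watch each flask, and at 0.5 share it between two flasks. Add anhydrotetracycline at 0.2 µg/mL to the first and solvent alone to the second.
4. Record OD600 at once, then every 30 minutes until four hours have passed. Dilute turbid samples and multiply back.
5. Count doublings over a preset two hours, since growth will not remain exponential: D = log2(final OD / OD at induction).
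6. Find ΔD = D(with inducer) − D(without) for every original culture. An inhibitory protein gives a more negative ΔD than the empty vector does.
7. Before drawing conclusions, overlay the two empty-vector curves. Any consistent gap means you should repeat with less inducer or a later addition, confirming that the fusions are still produced.
8. Examine the cells microscopically, as filamentation changes what OD means. Retest any hit with a small tag in place of GFP, which is bulky enough to contribute its own effect.

The value 0.5 has been checked under only a few conditions, so don't skip step 7. It also leaves little growth in which to spot subtle effects. Should you need more time, pilot the empty vector at 0.1, 0.25 and 0.5, and adopt the lowest density at which induction makes no difference.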